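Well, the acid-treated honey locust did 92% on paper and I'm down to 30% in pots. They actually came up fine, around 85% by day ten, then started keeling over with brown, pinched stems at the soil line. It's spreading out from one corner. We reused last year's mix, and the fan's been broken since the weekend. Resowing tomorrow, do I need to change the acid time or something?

No, keep the acid time, since 85% emergence shows it worked. Pinched brown stems spreading from one corner mean damping-off, probably Pythium or Rhizoctonia from the reused mix, encouraged by still, damp air.

Today, discard the affected pots with their mix, isolate their neighbors, and fix the fan or borrow one. Check that corner for drips or pooling. Scrub the bench, tools and any pots you're reusing, give them 30 minutes wet with one part household bleach to nine parts water, and rinse.

Tomorrow, sow about 1 cm deep in fresh, free-draining soilless mix, on a mesh bench away from the survivors. If old mix is all you have, moisten it, hold it at 70°C throughout for 30 minutes and let it cool. Water in the morning, let the surface dry a little between waterings, and hold off feeding until there are true leaves. Keep some unscarified seed in reserve.

If the new batch starts falling, suspect the water, especially if it's stored or recycled, and send a few freshly wilted seedlings to a plant clinic. The diagnosis matters for choosing a drench, because mefenoxam works on Pythium but misses Rhizoctonia. Fallen seedlings won't recover, but the rest become much less vulnerable as their stems harden over the next few weeks.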